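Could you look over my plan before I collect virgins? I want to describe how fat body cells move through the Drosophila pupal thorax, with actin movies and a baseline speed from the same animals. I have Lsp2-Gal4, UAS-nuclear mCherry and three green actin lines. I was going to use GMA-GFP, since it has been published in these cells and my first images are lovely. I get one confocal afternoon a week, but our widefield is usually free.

Build the cross around LifeAct-GFP, which does not significantly change speed in these cells with this driver. GMA-GFP alters speed, apparently downwards, while actin looks normal, so neither your images nor its publication history validates it. Utrophin-GFP also slows cells and visibly bundles actin.

Expression level may matter, so check your own insertion:

1. Drive nuclear mCherry with and without LifeAct-GFP, aiming for about 20 pupae each.
2. Film on the widefield from about 16 hours after puparium formation, every 90 seconds for three hours.
3. Track thoracic nuclei in Z projections, correct errors and keep tracks lasting at least 90 minutes.
4. Divide path length by duration and average within pupae. Expect roughly 3 µm/min.
5. Calculate bias as reporter speed divided by control speed, minus one, with a confidence interval using pupae as replicates.

Spend your confocal afternoon filming horizontally moving cells every 30 seconds for 20 minutes. Look for roughly two waves peaking at the rear and a shifting, partial cortical meshwork. Trust the baseline once dynamics are normal and the bias is acceptably small.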